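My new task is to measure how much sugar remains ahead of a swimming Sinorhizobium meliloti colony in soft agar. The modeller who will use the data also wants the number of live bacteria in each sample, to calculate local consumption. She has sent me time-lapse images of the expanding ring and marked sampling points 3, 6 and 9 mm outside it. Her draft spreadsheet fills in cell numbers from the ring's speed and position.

I need real counts at those points. Hazy agar can conceal many bacteria, and cells swimming ahead can extend farther than the ring's speed suggests. For Bradyrhizobium, the rough expectation is 10⁷ CFU/ml at 4 mm out and 10⁸ between colonies, and a steep exponential extrapolation from an assumed visibility threshold can miss the outer count 100-fold. I cannot borrow those single-strain figures for Sinorhizobium. I will sample inward, disperse the agar, plate 10⁻² to 10⁻⁶ dilutions alongside an uninoculated blank, and extend the transect until counts reach the detection limit.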